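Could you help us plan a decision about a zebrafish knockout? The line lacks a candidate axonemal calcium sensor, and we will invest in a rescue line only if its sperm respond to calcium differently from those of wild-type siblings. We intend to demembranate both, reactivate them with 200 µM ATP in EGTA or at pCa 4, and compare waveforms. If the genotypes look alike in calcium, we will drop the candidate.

Start all four groups at 50 µM ATP with 50 µM ADP. In demembranated zebrafish sperm, more ATP quickens beating in EGTA but leaves fewer cells active, especially at pCa 4, where your 200 µM can stop even wild-type flagella. Two motionless samples would look alike, and you could discard a real sensor.

At 50 µM, expect wild-type sperm to beat in both solutions, giving you a response to compare against. Score the proportion moving alongside waveform, and base the rescue decision on whether calcium changes the genotypes differently at that shared concentration.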